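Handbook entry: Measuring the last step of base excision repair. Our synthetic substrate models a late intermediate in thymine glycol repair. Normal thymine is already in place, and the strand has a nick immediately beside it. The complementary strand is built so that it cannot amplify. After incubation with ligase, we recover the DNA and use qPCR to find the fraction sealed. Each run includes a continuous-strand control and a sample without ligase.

Flanking primers are standard, but they overstate repair when Taq can read through a remaining thymine glycol. That case calls for a primer ending one base past the lesion. Here the unrepaired strand is in two pieces, so proceed normally.

1. Flank the nick, because only sealed strands connect both primer sites.
2. Subtract the Ct of an uninterrupted reference amplicon to correct for input, giving ΔCt.
3. Subtract the continuous control's ΔCt and report 2^(−ΔΔCt), since efficient cycles double the product.
4. Check the ligase-free sample, because it reveals background.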